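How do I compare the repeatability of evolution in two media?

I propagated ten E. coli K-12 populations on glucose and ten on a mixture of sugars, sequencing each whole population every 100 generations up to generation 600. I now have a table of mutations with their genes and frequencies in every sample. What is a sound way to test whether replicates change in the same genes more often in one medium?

Best answer: The usual first attempt is to list every gene ever mutated in each population and compare replicates by Jaccard similarity, J = shared genes / genes in either list. But mutations seen in just one sample, whether fleeting variants or miscalls, can swell that denominator. Six shared genes out of twelve give 0.50, and twelve more unshared, fleeting ones make it 0.25. A medium with more of these will look less repeatable.

Frequency cutoffs let brief spikes through, and chance overlap is far too small for subtracting it to help. Run the comparison twice:

1. Drop ancestral, synonymous and low-frequency calls.
2. Count each mutation's detections within its population before grouping by gene.
3. Make gene lists from all mutations, then from those seen at least twice.
4. For each version, test the difference in mean within-medium J by shuffling population labels.

Report both, using the second for claims about lasting change. If the gap shrinks towards zero and the less similar medium lost more genes, transients probably explain it. Also try restoring high-frequency mutations first seen at generation 600, which had no chance to recur.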